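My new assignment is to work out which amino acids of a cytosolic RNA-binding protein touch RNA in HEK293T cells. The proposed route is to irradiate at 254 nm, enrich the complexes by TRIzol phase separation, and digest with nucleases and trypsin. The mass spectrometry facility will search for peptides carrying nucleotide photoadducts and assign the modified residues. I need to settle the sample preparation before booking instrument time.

I should think about the crosslinker first, since UV can be an expensive habit in this kind of enrichment. When the goal is to discover RNA-associated proteins in HEK293T cells, 0.1% formaldehyde for 10 minutes gives much more protein on blots than UV at 400 mJ/cm², with histone H3 and actin still excluded. If I were compiling a candidate list, I would switch.

But the facility is measuring photoadducts. Irradiation creates the bond between amino acid and nucleotide, and the remnant of that nucleotide on a peptide is what locates the contact. Formaldehyde would not make the products their search looks for, so any extra protein it recovered would contribute none of the signal I need. My question also concerns direct contact, which recovery after fixation cannot settle anyway.

The proposed preparation therefore fits the job. I will keep the 254 nm exposure, carry an unirradiated sample through the same digestion to help spot false assignments, and book the instrument time for those two preparations.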